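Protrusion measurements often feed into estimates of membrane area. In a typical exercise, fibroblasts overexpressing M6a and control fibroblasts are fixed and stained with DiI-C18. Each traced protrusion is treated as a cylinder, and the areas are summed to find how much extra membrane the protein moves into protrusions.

A quick calculation may underestimate the extra area, because DiI can leave induced tubules incompletely labeled, removing length mainly from the M6a group. Take lengths from a fluorescent tag on M6a, and give controls the same tag on a non-tubulating surface membrane protein. Alternatively, combine red tags with NBD-C6-sphingomyelin, which extends further toward the tips. Since the dye evidence is only qualitative, verify it against the tag. Fixation can also erase length, so compare live and fixed tag images in both groups, and work live if counts or lengths drop.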